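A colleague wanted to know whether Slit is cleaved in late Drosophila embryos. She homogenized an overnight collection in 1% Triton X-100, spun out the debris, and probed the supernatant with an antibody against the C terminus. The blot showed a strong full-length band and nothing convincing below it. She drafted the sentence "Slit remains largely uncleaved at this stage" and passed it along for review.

That sentence goes beyond the blot. A fragment can extract less readily than its precursor, so it may have been discarded with the debris.

She should first inspect both 80 and 40 kDa. Labs disagree for unknown reasons: the C-terminal fragment can be clear near 80 kDa without collagenase, or scarcely visible until collagenase reveals it near 40 kDa. She needs to check which applies to her preparation. She should also probe for the roughly 150 kDa N-terminal fragment, which indicates cleavage by itself.

If neither C-terminal band appears, she should extract the debris in hot SDS, then gently dissociate fresh embryos and blot the medium. Washed cells in 20 µL of PBS get 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, alongside an enzyme-free sample. She should blot both supernatants and pellets. A digestion-dependent band suggests matrix retention, provided the enzyme does not create it from soluble Slit.

For now, she can write: "No C-terminal fragment was detected under our extraction conditions. Recovery was untested, so the extent of cleavage is unknown."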